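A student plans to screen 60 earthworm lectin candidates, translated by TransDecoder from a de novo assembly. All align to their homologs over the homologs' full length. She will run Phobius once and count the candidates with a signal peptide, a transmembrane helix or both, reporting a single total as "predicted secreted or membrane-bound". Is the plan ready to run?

Fragmented transcripts are the usual worry, but the full-length alignments indicate that these proteins are not missing their ends.

A subtler issue is that a position-sensitive prediction rests on computed starts. Surplus sequence at the front can move a feature out of the place where it is recognised. Specifically, TransDecoder may begin too far upstream, so that Phobius labels a true signal peptide a transmembrane helix. Anyone separating soluble from membrane proteins should trim such sequences to the closest methionine before the helix and predict again.

For that swap to spoil a result, however, the two labels must lead to different decisions. Here they lead to the same one. A lectin whose signal peptide is recognised adds one to the total, and so does a lectin whose signal peptide is called a helix. Some labels may well be wrong, but exchanging them cannot move the sum.

She should run Phobius once on the sequences as they stand and report the combined count.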